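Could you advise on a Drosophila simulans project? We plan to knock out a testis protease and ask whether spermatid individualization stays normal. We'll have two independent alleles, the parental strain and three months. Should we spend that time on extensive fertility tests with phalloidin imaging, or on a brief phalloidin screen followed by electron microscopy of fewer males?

Off-target mutations would be most people's worry, but independent alleles give you a check on those.

Your first option infers new cell boundaries from the position of something inside the cells. That undercounts defects whenever the contents can move without the membranes following. In nematode embryos, gut nuclei can take up rotated positions inside cells that never turned.

Actin cones might similarly advance without enclosing anything, while successful cysts provide offspring, and you would wrongly rule out your protease.

Take the second option. In D. melanogaster, fertility, coordinated cones and large bulges can mask failure in about half the cysts. I can only suspect this in simulans, but sections should tell you. Use the parental strain to establish what mature cysts look like, since immature ones share cytoplasm anyway. Then compare several males per genotype, scoring mature cysts once for individual membranes and again for cytoplasm removal.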